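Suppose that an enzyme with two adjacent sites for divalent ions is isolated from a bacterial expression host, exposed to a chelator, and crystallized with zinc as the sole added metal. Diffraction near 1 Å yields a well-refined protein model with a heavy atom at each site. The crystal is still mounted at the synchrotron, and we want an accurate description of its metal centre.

Measure this crystal on both sides of zinc's 1.283 Å edge, at 0.98 and 1.305 Å, without merging Friedel mates. The reason follows from how peaks arise.

Ordinary density scales with occupancy q times electron count. Host manganese that survived chelation therefore resembles zinc at q = 23/28 ≈ 0.8.

An anomalous peak has height P ≈ kqf″, where k depends on the dataset. One peak cannot separate q from f″, but dividing two cancels q:

R = (P/k)long ÷ (P/k)short ≈ f″long/f″short.

Use the same refined phases and resolution cutoff for both maps, and estimate each k as P/f″ for visible sulfurs. Zinc then predicts R ≈ 0.5/2.5 = 0.2, and manganese predicts R ≈ 2.1/1.3 ≈ 1.6. Mixed sites fall between.

Iron, cobalt, nickel and copper also give R above one, so naming the element requires fluorescence, preferably after back-soaking. Manganese's line is at 5.90 keV and zinc's is at 8.64 keV. If ambiguity remains, bracket another edge.

With the element known, refinement using its scattering factors and bond lengths gives a meaningful q for each site.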